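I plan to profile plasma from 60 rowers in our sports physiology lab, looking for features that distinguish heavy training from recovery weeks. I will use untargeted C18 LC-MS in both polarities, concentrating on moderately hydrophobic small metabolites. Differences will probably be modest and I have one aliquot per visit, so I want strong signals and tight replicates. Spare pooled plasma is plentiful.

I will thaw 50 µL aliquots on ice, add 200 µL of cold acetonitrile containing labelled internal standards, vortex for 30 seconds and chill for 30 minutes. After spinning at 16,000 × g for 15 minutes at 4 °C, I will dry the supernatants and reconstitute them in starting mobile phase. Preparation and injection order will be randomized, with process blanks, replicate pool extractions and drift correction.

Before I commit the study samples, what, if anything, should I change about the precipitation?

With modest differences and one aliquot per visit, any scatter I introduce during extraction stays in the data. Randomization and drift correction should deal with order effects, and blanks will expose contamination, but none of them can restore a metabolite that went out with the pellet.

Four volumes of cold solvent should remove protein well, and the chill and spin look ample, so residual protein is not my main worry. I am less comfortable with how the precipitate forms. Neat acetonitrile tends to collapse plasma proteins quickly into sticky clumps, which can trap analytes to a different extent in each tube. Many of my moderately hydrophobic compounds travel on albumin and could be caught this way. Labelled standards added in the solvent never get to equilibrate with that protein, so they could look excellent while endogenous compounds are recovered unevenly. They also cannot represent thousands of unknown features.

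Could I release those compounds while the plasma is still liquid? Albumin's binding pockets depend on its native shape, which acid disrupts. If the metabolites are already free when the protein clumps, fewer should be carried down, and recovery should depend less on exactly how each tube was mixed. Acid in the mobile phase cannot do this, because by then the pellet is gone. I cannot be sure how much I am losing, but this addresses the risk directly while keeping acetonitrile's good protein removal.

My change will be a formic acid pretreatment, using the empirical recipe of 1% by volume in the sample. Each 50 µL aliquot will receive 5.6 µL of 10% aqueous formic acid and a 30 second vortex, followed by 220 µL of cold acetonitrile containing the standards. Blanks and pools will be treated identically. Since not every metabolite will benefit, I will first run five pool extractions with acid and five without, confirming that my moderately hydrophobic features gain intensity and repeatability before I thaw the rowers' samples.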